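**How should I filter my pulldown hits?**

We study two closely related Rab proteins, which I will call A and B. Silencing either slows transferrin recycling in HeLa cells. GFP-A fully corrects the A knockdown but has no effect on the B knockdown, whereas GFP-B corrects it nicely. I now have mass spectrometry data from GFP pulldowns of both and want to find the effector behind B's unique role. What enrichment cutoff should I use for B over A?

**Best answer**

No cutoff will help until you know that B has a unique role. That claim currently rests on a negative result with GFP-A.

Suppose GFP weakens A's contact with an effector. Enough function could remain to correct the A knockdown completely, yet too little to take over from B. That effector might also come down poorly with GFP-A and top your list of supposedly B-specific partners. Your two datasets would agree because they share a construct.

The deciding experiment is to put untagged A into B-depleted cells:

1. Build silencing-resistant A and B without tags, using a vector that makes free GFP from a second promoter.
2. In both knockdowns, compare the empty vector, each untagged Rab and each existing fusion. Measure recycling in green cells.
3. Check abundance on a western with Rab antibodies, since anti-GFP cannot see the untagged forms. If levels differ, bring them closer before attributing anything to the tag.
4. Ask of each condition whether it improves on the knockdown and whether it reaches the nonsilenced control.
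5. Keep separate conclusions for each direction and for other phenotypes, such as endosome position.

If untagged A restores recycling, it can replace B at that expression level. Shared effectors then become the better candidates, and your proposed filter would discard them.

If untagged A is present in adequate amounts and corrects its own knockdown, but fails where untagged B succeeds, your search is justified. Go on to rank partners by enrichment across replicates.

You may well get the second outcome. This artifact is only thinly documented, and its frequency is unknown, which is why you should compare the constructs yourself. Your positive rescues remain valid either way. If you must present first, say that the A fusion rescued loss of A but not B, and that interference from GFP has yet to be excluded.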